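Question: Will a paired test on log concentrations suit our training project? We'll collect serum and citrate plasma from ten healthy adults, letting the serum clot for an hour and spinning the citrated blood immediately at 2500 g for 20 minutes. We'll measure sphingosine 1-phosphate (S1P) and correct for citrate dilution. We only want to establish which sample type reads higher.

Best answer: That's a forceful preparation, and overdriving a step can change what comes out of it. Oilseed membranes, for example, reportedly switch from converting a lipid to mainly breaking it down when given a large excess, for unknown reasons.

Your spin could lift plasma S1P slightly above a moderate spin's value, possibly by squeezing it from red cells. Reports are mixed, so someone transferring a reference value should check with platelet counts and divided samples.

You, however, only need a ranking. Clotting roughly doubles S1P, and a slight rise in plasma would merely narrow that gap. It could neither reverse it nor create a false serum excess. Keep your spin, run the paired t-test on the logs, and report which reads higher under your stated protocol.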